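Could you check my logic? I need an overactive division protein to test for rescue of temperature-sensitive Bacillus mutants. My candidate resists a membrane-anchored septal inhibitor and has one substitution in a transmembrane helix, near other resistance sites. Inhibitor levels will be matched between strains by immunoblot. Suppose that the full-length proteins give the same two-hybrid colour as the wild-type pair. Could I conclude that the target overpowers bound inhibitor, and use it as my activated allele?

Resistance through simply making less inhibitor would be most people's first thought, and your matched levels cover that.

I'm more concerned that you reach a mechanism by elimination, with the alternative eliminated only by a reporter in another organism. When such a reporter shows no difference, the native interaction may nevertheless have been lost. The explanation isn't known. High expression or contacts elsewhere in the proteins are possibilities.

Your candidate could thus be an ordinarily active enzyme or scaffold that the inhibitor can no longer find. If it then failed to rescue your mutants, you would wrongly decide that activating division can't help them.

So no, you couldn't conclude that. A resistance substitution in a transmembrane helix can abolish recruitment and leave full-length colour visibly the same. Put yours at the native locus, with no wild-type copy, and score how many independently labelled division rings carry an intact fluorescent inhibitor fusion. Next, find a stable piece of the inhibitor that reaches the septum alone, whether or not it blocks division, and if you get one, repeat the two-hybrid with it beside the whole protein. Also measure cells without inhibitor, since hyperactive mutants are typically short. Empty rings, weaker segment binding and normal length would indicate impaired recruitment, and you should then find another allele for the rescue experiment.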